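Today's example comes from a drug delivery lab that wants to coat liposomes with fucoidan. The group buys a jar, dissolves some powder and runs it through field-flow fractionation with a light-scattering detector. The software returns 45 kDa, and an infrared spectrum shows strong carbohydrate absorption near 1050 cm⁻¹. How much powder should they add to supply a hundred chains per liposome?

Before counting chains, ask what they are made of. Whatever separation precedes it, light scattering cannot identify a substance, and even mannitol absorbs near 1050 cm⁻¹. A jar without detectable fucoidan could give both readings. So test each lot as received. Look for the sulfate band at 1210–1260 cm⁻¹, hydrolyze a portion and confirm by sugar chromatography that fucose is a major component by mass, and measure sulfur by combustion. If all three agree, do your calculation. If fucose or sulfate is missing, replace the jar.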